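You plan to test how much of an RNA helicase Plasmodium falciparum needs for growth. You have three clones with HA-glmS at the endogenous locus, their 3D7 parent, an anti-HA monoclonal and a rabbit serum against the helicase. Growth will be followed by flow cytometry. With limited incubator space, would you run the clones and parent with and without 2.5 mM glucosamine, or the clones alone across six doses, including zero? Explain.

Model answer: In the second design, every culture, including the control, has been engineered. Installing a switch can change a gene's output before the switch is used, and comparisons among cultures that all carry it cannot reveal that change.

Here the zero-dose clones would stand for normal parasites. Suppose that they make 2.5 times the parental amount of helicase. A 70% knockdown then leaves 75% of normal, and healthy growth would be misread as showing that 30% is enough. Extra doses would all share the error.

HA-glmS insertion can raise expression this much without glucosamine. The mechanism is unknown, and the evidence is too thin to predict other loci, so I would choose the first design and measure it. I would harvest all four arms at the same developmental stage, in at least three biological replicates, and blot with the rabbit serum, since anti-HA cannot detect the parent's protein. After normalising to a loading control, I would calculate B, untreated tagged over untreated parent, and r, treated tagged over untreated tagged. Their product, W, is the fraction of wild type left. I would report all three with uncertainty, and interpret three cycles of growth in every arm against B and W.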